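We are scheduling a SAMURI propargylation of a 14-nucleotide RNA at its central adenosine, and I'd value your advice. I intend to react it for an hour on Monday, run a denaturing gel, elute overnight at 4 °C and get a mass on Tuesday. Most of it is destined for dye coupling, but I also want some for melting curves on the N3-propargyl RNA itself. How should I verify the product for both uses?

Add a crude mass measurement on Monday, beside unmodified RNA. Expect +38 Da then and +28 Da on Tuesday, probably from ring opening followed by formyl loss. The lighter RNA still clicks, so missing +38 Da on Tuesday is no reason to reject it. Test it with biotin azide against unclicked product on a gel, and use m/z 296.13 if you digest it.

Your melting curves, however, need the intact adduct. Is skipping the gel sure to preserve it? No. It is unsettled whether the workup causes conversion or time alone suffices.

Divide a fresh sample, gel-purifying one half while the other sits in pH 7.5 buffer at 4 °C throughout, then measure both. Much greater conversion in the purified half makes gel-free purification worth trying, with another mass check afterwards. Similar conversion means you should work with fresh material. If neither changes, continue expecting +38 Da. None of these outcomes proves the structure.

Use only melting curves from samples that read +38 Da before and after heating, and send the click-positive +28 Da material on to dye coupling.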